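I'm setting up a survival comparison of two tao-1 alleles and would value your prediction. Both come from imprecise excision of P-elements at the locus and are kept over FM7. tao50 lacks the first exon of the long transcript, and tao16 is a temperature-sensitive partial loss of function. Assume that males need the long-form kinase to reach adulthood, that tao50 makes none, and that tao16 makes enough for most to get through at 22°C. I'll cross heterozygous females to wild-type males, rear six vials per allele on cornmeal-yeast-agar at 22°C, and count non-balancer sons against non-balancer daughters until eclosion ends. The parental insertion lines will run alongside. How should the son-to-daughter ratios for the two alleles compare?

The count responds to survival of males carrying the mother's mutant X. Their non-balancer sisters carry the same chromosome, covered by a wild-type paternal copy, so a harmless allele would give a ratio near one.

Imprecise excision could have damaged a neighbouring gene or left another mutation, which the parental lines would not reveal. For tao50, however, an additional lethal cannot lower survival that is already zero. For tao16, it would have to kill most males to erase the contrast, and nothing given suggests such a lesion. This matters for proving that tao-1 causes the lethality, but little for a prediction that assumes it.

A false survival signal could come from maternal nondisjunction, which produces non-Bar XO sons carrying their father's wild-type X. These sterile males should be rare, roughly a percent or less in an ordinary stock, and could not mimic substantial survival. A marked paternal X would identify them.

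The ratio should therefore be essentially zero for tao50 and much higher for tao16, roughly 0.6 to 0.9 at 22°C, with the parental lines near one if their insertions are benign. Counting until eclosion ends will capture any delayed tao16 sons.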